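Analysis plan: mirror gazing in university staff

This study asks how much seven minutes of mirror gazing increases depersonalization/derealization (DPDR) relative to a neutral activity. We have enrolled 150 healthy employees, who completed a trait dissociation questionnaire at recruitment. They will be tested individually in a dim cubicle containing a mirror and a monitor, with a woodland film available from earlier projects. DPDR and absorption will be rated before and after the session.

Participants will be randomized to mirror gazing, the film, or reading a factual architecture article, with setting and duration matched. Reading will be the control, because passive solitary viewing can itself raise DPDR at average and high trait levels and so conceal the mirror's effect.

A mixed model will estimate condition × time × trait. We will contrast reading with both other arms, then film with mirror. Absorption, which reading may also increase, will be analyzed separately. Since reading is only lightly validated, we will report that arm's own DPDR change at low, average and high trait scores.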